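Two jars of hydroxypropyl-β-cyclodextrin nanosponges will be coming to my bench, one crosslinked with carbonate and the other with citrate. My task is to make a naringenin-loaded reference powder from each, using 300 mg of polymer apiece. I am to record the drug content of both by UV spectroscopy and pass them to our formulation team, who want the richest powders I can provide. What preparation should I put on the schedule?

The usual first attempt would be to stir drug and polymer in water and freeze-dry the supernatant, on the grounds that water promotes inclusion. That would leave the team with powders about ten times poorer in naringenin than those from soaking in ethanol and filtering. The difference is already known for both these networks, so I need not spend polymer on an aqueous comparison.

Each 300 mg portion needs 60 mL of absolute ethanol with 600 mg of naringenin dissolved in it. I will wrap the flasks in foil and stir for 48 hours. The material on the filter is what I keep, and it then needs 72 hours at 25 °C.

For the assay, I will sonicate 20 mg in 10 mL of ethyl acetate for an hour, leave it stirring overnight, and measure at 288 nm. Relative to carrier mass, I anticipate about a fifth for carbonate and a twentieth for citrate. I am scheduling both ethanol soaks to start together, with a week allowed for loading, drying and assay.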